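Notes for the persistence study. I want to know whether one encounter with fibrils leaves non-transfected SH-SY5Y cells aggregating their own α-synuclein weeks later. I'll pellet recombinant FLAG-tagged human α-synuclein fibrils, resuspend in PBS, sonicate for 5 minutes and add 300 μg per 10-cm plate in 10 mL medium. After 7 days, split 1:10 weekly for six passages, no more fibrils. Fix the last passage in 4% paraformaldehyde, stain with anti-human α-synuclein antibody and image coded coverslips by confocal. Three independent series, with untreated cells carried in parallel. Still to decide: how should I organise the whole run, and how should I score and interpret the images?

The antibody sees both recombinant and cellular α-synuclein, so the first question is how much input could remain. Six 1:10 splits dilute it a millionfold, from 300 μg to at most 0.3 ng per plate. That is roughly a thousand or two molecules per cell, equivalent to a few short fibril fragments, even with no losses. Incomplete uptake, washing and degradation should lower it much further. A rare leftover speck is possible, but input could not supply substantial inclusions in an appreciable fraction of cells. FLAG co-staining provides a convenient check.

Normal endogenous staining can also look granular, and expression can drift with passage and density. Undifferentiated SH-SY5Y cells express modest amounts, however, and passage-matched untreated cells define this background directly.

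Run each series from its own sonicated fibril aliquot alongside an untreated plate, keeping feeding, density and splitting matched. Wash and trypsinise at day 7, use fresh dishes at every passage, and record cell counts to confirm regrowth. Seed coverslips at each split, so that early samples provide a FLAG-positive control and later ones follow its disappearance. Fix at a constant interval after plating, permeabilise, and stain for α-synuclein, FLAG and nuclei, with a cell outline marker and a secondary-only control. Collect z-stacks of fields chosen in the nuclear channel. Set size and intensity thresholds from untreated cells, then score a few hundred cells per condition for the percentage with intracellular inclusions and the inclusion signal per cell, summarising by series.

A consistent excess of α-synuclein-positive, FLAG-negative inclusions at passage six would mean that one exposure left the cells aggregating their own protein, especially if the burden holds steady or rises through successive dilutions. Thioflavin S staining or detergent insolubility would further characterise those deposits. Signal that fades to control levels alongside FLAG would mean that no detectable aggregation was sustained in these dividing cells.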